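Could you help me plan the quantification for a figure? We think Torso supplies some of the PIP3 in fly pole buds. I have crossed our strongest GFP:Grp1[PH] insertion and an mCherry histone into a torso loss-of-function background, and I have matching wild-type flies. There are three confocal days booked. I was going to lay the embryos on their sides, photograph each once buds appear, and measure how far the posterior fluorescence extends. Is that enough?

That could give you a backwards answer. Without Torso, a strong Grp1 sensor can still light up the poles and extend farther, perhaps because it settles on other lipids, though that is unproven. Spend your sessions filming individual buds.

Stand the embryos on their posterior ends in glue, and record a 20 µm stack at 60× in 1 µm steps every half minute. Segment each bud, then divide the raw mean of its rim by that of its cytoplasm, leaving out the nucleus. Count only rim pixels above 105% of perinuclear cytoplasm, and check that other cutoffs agree. Average the buds within each embryo.

Use your histone channel to synchronize the traces on cycle 10 metaphase, showing the five minutes before it. Decide now to run a Mann–Whitney test on embryos at metaphase, because slightly earlier frames may show no difference.

Add gcl mutants as a high control and a membrane marker to check geometry. Support for this timing is still modest, so see whether it holds with a weaker insertion.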